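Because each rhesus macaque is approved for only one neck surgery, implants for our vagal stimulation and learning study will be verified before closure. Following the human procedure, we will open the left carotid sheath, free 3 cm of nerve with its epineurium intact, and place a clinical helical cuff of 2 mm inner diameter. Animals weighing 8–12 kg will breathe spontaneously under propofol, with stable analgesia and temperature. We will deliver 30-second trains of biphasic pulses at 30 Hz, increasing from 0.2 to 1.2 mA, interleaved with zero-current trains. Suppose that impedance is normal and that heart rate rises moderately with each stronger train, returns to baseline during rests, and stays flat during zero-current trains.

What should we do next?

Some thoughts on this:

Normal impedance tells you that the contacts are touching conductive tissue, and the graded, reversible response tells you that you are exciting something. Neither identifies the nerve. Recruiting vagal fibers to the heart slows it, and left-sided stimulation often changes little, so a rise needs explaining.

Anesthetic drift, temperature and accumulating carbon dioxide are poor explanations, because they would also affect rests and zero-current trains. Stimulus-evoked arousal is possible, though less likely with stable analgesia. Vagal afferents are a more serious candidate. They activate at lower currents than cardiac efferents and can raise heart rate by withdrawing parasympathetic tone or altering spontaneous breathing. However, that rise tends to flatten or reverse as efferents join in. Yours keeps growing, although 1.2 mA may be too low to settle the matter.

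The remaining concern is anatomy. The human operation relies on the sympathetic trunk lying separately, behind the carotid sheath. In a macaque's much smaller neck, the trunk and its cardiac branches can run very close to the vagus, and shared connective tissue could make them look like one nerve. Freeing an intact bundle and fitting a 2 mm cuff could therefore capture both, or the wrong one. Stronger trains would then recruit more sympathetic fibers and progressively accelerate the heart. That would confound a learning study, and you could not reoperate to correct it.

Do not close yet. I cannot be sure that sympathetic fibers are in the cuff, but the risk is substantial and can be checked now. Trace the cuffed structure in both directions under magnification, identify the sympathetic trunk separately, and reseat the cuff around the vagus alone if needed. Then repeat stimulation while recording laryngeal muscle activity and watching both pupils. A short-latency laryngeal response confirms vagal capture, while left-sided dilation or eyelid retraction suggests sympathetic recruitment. Quiet pupils would not clear the cuff, however, because fibers bound for the heart could be enclosed without those supplying the eye. And what if no separate trunk can be found? Having kept the epineurium intact, you may have left both nerves inside one covering.

What has been found experimentally in macaques has to take over from inference here. The two nerves sometimes merge, and separating them requires delicately opening the shared sheath while sparing the fascicles. Under propofol, vagal stimulation then tends to slow breathing after about 15 seconds, with little change or a slight fall in heart rate. The evidence comes from very few animals, and sympathetic fibers can also travel within the vagus itself.

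So separate the trunk along the whole exposure, reseat the cuff with the trunk outside every coil, and repeat the 30-second trains. Close when breathing slows reproducibly and the acceleration has gone, without raising the current to obtain bradycardia. If the heart still speeds up, look again for enclosed sympathetic tissue while you have access.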